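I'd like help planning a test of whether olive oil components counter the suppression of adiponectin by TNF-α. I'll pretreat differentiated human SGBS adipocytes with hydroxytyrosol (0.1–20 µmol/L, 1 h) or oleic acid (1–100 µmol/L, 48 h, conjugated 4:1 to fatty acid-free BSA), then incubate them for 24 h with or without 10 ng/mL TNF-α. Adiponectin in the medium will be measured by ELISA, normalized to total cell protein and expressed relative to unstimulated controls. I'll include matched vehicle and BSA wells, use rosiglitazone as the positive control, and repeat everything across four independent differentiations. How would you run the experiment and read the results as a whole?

Secreted adiponectin reflects both regulation and the number of healthy adipocytes, so cell injury deserves consideration. It would need to be substantial to mimic a marked suppression. Mature SGBS cells generally tolerate 10 ng/mL TNF-α for 24 hours, and these hydroxytyrosol and albumin-bound oleate doses are modest. Protein normalization also compensates for detachment, so an LDH check at the top doses is sufficient.

Oleate's longer pretreatment could let adiponectin accumulate before the challenge. Replacing the medium in every well when TNF-α is added, with compounds replenished, removes that concern. Each compound should have its own time-matched vehicle or BSA controls.

The experiment can run as planned, using evenly differentiated cultures, withdrawing any differentiation-stage rosiglitazone beforehand, and collecting medium over the same 24 hours. TNF-α should lower adiponectin, and rosiglitazone should oppose that fall. A dose-related recovery with hydroxytyrosol or oleate, with little change in unstimulated wells, indicates protection against suppression. A similar proportional rise with and without TNF-α indicates general stimulation instead, which the treatment-by-TNF-α interaction on log values across the four differentiations can distinguish. No recovery despite working controls means no detectable protection at these exposures. Adiponectin mRNA would then help separate altered expression from altered secretion in any positive result.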